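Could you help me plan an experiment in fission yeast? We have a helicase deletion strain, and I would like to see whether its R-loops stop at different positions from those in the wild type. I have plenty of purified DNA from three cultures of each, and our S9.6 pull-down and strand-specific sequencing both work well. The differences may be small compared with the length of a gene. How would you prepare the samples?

Most people would begin with a restriction cocktail, then try S1 to tighten the peaks. The cocktail ties most edges to restriction sites, which can hide your differences. S1 brings its own boundary errors and a poorer picture of the signal on each strand.

Use mung bean nuclease instead. It digests away the displaced DNA and opens the hybrid–duplex junction, while doing little harm to the hybrid you need to capture.

Set up 100 µl reactions containing 5 U, with equal DNA loads for both strains, and leave them at 37 °C overnight. Extract with phenol-chloroform, shear to roughly 250 bp, pull down with S9.6 and build single-stranded DNA libraries. Compare the positions where many reads begin, as isolated ends may come from shearing.

That dose was worked out for Arabidopsis DNA and TaKaRa enzyme, so bracket it first and keep the amount that sharpens edges while retaining familiar peaks. Include an RNase H control, which should lose the signal, and a restriction library, which should agree on loci and strands. Interpret any shift as a population average.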